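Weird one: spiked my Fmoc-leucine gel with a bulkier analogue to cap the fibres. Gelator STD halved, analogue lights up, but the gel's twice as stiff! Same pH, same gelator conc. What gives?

My best bet is that the analogue has joined the fibres instead of capping them. Fibres have no fixed number of binding sites, so even a bulky, visibly exchanging molecule can add to the network. Gelator STD can fall because more is free or because tighter binding slows its release, so alone it can't establish displacement or predict stiffness. In order of likelihood:

1. Co-assembly has made stiffer or more connected fibres, perhaps with the gelator exchanging less and the analogue coming on and off. To favour capping, use less analogue or one with a blocked hydrogen bond donor.
2. The analogue coats the fibres, displacing surface gelator and encouraging bundling. Lower loading or a less hydrophobic analogue should help.
3. It forms its own aggregates, which reinforce the gel and give their own STD. Keep it below its aggregation concentration.

First run STD on the analogue alone at the same concentration and pH. A signal points to self-aggregation or direct irradiation, so move the saturation frequency to separate those.

Then make gels with 0, 2, 5 and 10 mol% analogue, matching gelator concentration, age, salt and any spiking solvent, and integrate fully relaxed proton spectra against a coaxial standard. Both compounds disappearing from solution supports co-assembly, whereas unchanged or increased free gelator leaves coating open.

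Check with carbon-13 CP/MAS on the wet gel, which detects rigid material. Broad analogue peaks support incorporation, sharp ones matching its powder suggest separate crystals, and none suggests surface contact, provided there's enough to detect.

If that's ambiguous, compare fibres by TEM or AFM. Should you simply need shorter fibres, try sonication.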